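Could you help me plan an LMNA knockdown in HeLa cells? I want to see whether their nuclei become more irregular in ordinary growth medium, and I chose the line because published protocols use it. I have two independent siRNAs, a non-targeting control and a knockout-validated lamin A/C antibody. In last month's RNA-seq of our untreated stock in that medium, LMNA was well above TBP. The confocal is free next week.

Go ahead with HeLa and book the confocal. Borrowing a published line causes trouble when it barely expresses the target, leaving nothing to silence. Your own cells, in the assay medium, have more LMNA than the housekeeping transcript TBP, so that concern does not apply.

Transfect each siRNA separately alongside the non-targeting control. At about 72 hours, confirm lamin A/C loss by blot and score nuclear shape blind to treatment. Repeat with independent transfections. If both siRNAs give the same change, test whether an siRNA-resistant construct reverses it.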